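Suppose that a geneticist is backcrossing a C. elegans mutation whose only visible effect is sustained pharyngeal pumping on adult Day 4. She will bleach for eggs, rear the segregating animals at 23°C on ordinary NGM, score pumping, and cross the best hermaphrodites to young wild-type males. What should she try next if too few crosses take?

The trait becomes visible only as its carriers are ceasing to breed. In any pedigree built this way, waiting to identify the right parent costs offspring, and each generation risks breaking the line. Here males replace exhausted sperm, but the mothers are still old. She could lose the backcross, or wrongly blame the mutation for poor fertility.

The next option comes from observation, and has no established mechanism. Although FUdR is routinely used to prevent hatching, a transient dose can increase later progeny from mated hermaphrodites. Evidence is sparse, so she should measure the gain against untreated siblings and confirm that pumping remains scorable.

She should start a fresh cohort, apply 25 µM FUdR at 48 hours after egg preparation, and wash onto seeded, drug-free plates at 72 hours. At 144 hours she should score without azide and mate the chosen animals with Day 1 males.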